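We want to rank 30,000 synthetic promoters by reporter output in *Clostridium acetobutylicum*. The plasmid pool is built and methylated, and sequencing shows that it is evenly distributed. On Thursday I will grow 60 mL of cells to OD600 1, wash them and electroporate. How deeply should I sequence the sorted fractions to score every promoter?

Sequencing cannot recover promoters that never entered cells, and that preparation may lose many. Harvest at OD600 0.2–0.25 instead, growing about five times more culture to compensate. Wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1/200 of the culture volume and add DMSO to 10%, which reportedly permits freezing. Allow at least four hours of recovery. Together, these changes can raise yield a thousandfold or more. Results vary between laboratories, so count transformants from a pilot pulse and confirm library coverage before choosing a read depth.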